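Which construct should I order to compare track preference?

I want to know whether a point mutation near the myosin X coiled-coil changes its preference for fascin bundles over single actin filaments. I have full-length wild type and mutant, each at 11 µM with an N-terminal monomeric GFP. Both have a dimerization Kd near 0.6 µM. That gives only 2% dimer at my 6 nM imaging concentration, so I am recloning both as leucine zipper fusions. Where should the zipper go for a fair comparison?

Try the proteins you already have before ordering anything. A zipper can change dimer geometry and speed on bundles, which could mask your mutation's effect.

Your 2% applies at equilibrium. About 85% of chains in your stocks are paired, and after dilution that fraction falls as f(t) ≈ 0.02 + 0.83 exp(−k_off·t). Kd does not fix k_off. Freshly diluted full-length myosin X can give plenty of runs without cargo, despite autoinhibition. Slow dissociation is the likely explanation, though it is unproven.

Keep both stocks concentrated. Prepare a chamber, dilute to 6 nM, load immediately and record at 5–10 frames per second in 1 mM ATP. Dilute afresh for every chamber.

Count runs per actin length per minute in unbleached fields against time since dilution. Then compare run frequency, speed and length on both tracks at matched times, since the mutant might separate faster despite its similar Kd.

If you do need a fusion, retain the complete antiparallel coiled-coil, put about twenty flexible residues before the zipper, and validate speed and steps against full-length protein on both tracks.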